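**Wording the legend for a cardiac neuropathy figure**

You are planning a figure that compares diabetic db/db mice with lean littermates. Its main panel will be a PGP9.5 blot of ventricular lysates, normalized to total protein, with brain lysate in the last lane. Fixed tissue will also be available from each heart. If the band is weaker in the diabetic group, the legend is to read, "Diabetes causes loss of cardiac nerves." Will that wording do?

**Problem:** The legend claims more than the blot measures. About three quarters of the PGP9.5, or UCHL1, in normal mouse myocardium comes from cardiomyocytes. A weaker band could reflect lower muscle expression, and a steady one could hide substantial nerve loss. Normalization corrects loading and the brain lane confirms detection, but neither identifies the cells responsible.

**Check:** Stain several sections from both diabetic and lean mice for PGP9.5 together with sarcomeric α-actin. Hold exposure constant and include an isotype control. Myocyte signal above background shows that muscle contributes to the band. Dark myocytes do not rule that out, since undetectable staining can sum to a great deal across a ventricle.

**Fix:** Your best starting point is the fixed tissue. Add tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic fibers. In matched regions, divide the fiber area outside myocytes by myocardial area, and avoid whole-field intensity.

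**Legend:** Write "Total myocardial UCHL1 (PGP9.5) in db/db and lean mice," and let a separate panel of fiber measurements carry any statement about neuropathy.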